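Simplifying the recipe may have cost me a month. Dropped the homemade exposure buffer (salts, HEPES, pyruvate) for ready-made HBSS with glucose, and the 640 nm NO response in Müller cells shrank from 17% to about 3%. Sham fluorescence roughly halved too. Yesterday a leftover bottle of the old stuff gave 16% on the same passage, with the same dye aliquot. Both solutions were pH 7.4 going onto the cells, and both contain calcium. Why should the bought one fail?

The likeliest reason is that you dropped the pyruvate. The fuel in the buffer can set both the basal NO signal and whether red light raises it, so your dimmer shams and smaller response fit together. Pyruvate feeds mitochondria directly, whereas cultured Müller cells are strongly glycolytic and turn much of their glucose into lactate, so glucose may be a poor substitute. That explanation is unproven in these cells. Yesterday's result points firmly at the buffer, though it doesn't yet identify the ingredient.

Second is the loss of HEPES. HBSS is weakly buffered, so pH 7.4 going on doesn't guarantee 7.4 at the end. The usual bicarbonate version drifts alkaline in air and turns acidic in 5% CO2. Measure the pH in a spare well after a full mock exposure, and add 10 to 20 mM HEPES if it has moved. Check the label for phenol red too, since it can interfere with the fluorescence readout, and confirm that the magnesium matches.

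One plate should separate these. Compare the old buffer, plain HBSS, HBSS with pyruvate, HBSS with HEPES, and HBSS with both. Use your original concentrations, or 8 mM sodium pyruvate and 10 mM HEPES if you don't have them, and adjust the pH at working temperature. Load all wells identically and give each buffer its own shams, with at least four wells per group. Sham brightness should be your clearest early guide, and whichever addition restores the response is your fix.

If even both together fail, add 5.5 mM glucose to the old recipe, since glucose itself can suppress respiration in glycolytic cells. Failing that, just go back to the homemade buffer. A sterile salts and HEPES stock, with pyruvate added on the day, is little extra work. Make a fresh batch now and compare it with the leftover bottle before that runs out, as pyruvate degrades in storage.

Before publishing, run dye-loaded cells with an NO scavenger or synthase inhibitor in the final buffer, because pyruvate and HEPES can both affect the oxidant chemistry behind the signal. The scavenger is the better test, since an early light-induced rise can persist with the synthase blocked. Report the fuel and its concentration alongside raw fluorescence.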